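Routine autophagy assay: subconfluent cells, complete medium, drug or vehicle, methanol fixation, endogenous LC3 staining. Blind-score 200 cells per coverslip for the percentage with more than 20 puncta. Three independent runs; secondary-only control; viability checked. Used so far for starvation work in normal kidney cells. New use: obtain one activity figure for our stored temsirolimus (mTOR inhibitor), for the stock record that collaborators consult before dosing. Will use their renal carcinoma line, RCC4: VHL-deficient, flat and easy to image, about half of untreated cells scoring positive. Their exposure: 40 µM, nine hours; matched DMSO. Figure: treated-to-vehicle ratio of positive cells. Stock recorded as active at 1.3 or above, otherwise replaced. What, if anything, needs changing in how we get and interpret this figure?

For this figure to serve your collaborators, a good stock has to pass and a deteriorated one has to fail.

With half of untreated cells already positive, the ratio cannot exceed about 2, and passing requires about 65% positive. Counting 200 cells gives a standard error near 3.5 percentage points per coverslip, so three runs should resolve that rise, although a good stock with a modest effect could fall short. Your blinding, matched DMSO and secondary-only control cover scoring bias, solvent and secondary antibody background.

The weaker assumption is that the response at 40 µM tracks how much intact drug remains. Temsirolimus, acting through FKBP12, inhibits mTORC1 at low nanomolar concentrations. A stock that had lost 99% of its activity would still deliver 400 nM, which should saturate that mechanism. If your puncta arise this way, a badly degraded stock would score like a fresh one.

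Could the puncta instead reflect something that needs the full 40 µM? They could, because tens of micromolar can bring broader mTOR inhibition and cellular stress, and puncta also accumulate when autophagosome clearance is impaired. But you have no calibration linking that response to drug content, and a viability check cannot provide one. Adding a lysosomal inhibitor would clarify flux without telling you the stock's strength. Matching the collaborators' exposure therefore shows what happens to their cells, but neither passing nor failing 1.3 reliably tells them whether the stock is what its label says.

I would replace the puncta ratio with a potency measurement. Titrate the stored stock beside freshly prepared, newly bought temsirolimus in RCC4, from about 0.01 to 100 nM with matched DMSO, and measure phospho-S6K (Thr389) relative to total S6K after one to two hours, in three runs. Record the fresh IC50 divided by the stored IC50, with its uncertainty, as relative mTORC1-inhibitory potency. Agree beforehand with your collaborators how much loss is acceptable, and keep or replace the stock on that figure.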